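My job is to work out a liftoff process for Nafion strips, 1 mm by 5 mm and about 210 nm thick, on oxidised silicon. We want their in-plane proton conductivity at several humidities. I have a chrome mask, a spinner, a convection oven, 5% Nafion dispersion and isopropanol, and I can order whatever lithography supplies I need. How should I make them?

Whatever I spin will be nearly all solvent, so the pattern will meet a much deeper layer than the one I eventually measure. I picture rocks in a falling tide: tall ones divide the water early, and low ones appear only at the end. A drying coating has stopped flowing by then, so it probably remains draped over any low obstacle in one piece.

Diluted for spinning, my Nafion will be about 0.3% by volume, making 210 nm equivalent to some 70 µm of liquid. Habit would have me order 2 µm resist, which would be covered for almost the whole process. If the strips then tore during liftoff, I'd be calculating with more cross-section than I really had, and reporting too low a conductivity.

So I'll order AZ 4620 and pattern it at 15–20 µm, approaching a hundred times the dry film, to give each strip a well deep enough to isolate it. That figure comes from a small base of process experience, and my arithmetic can't supply a minimum. I'll mix one part dispersion with five of isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure at 120 °C for 20 minutes. A coupon goes first, to establish the stripping conditions and check thickness, rims and bridging in those deep wells.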